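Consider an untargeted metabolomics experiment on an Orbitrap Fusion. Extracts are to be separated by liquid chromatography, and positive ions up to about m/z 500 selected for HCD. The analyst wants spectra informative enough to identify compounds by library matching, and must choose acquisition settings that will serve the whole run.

The customary first mass of m/z 50 suits a Q Exactive. On a Fusion, it can weaken fragments above roughly five times that value, degrading spectra of precursors beyond about 250. Because the effect is unquantified and laboratories disagree, test for it. Infuse a standard near m/z 400 whose fragments straddle 250, and alternate first masses of 50 and 85 under otherwise identical conditions. Adopt 85, sacrificing smaller fragments, if the heavy ions reproducibly gain absolute intensity while the lighter ones stay level. Retain 50 if they show no gain.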